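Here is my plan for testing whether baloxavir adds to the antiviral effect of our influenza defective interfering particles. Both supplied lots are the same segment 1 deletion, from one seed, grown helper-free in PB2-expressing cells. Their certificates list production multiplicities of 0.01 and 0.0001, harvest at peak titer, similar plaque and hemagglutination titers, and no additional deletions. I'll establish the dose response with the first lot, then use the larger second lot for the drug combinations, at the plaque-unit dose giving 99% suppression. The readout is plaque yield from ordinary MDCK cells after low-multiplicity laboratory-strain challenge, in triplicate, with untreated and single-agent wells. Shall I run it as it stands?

The plan transfers a dose between lots, so I am asking whether a plaque unit buys the same interference in each. A shared seed and no additional deletions make a genetic difference unlikely, and helper-free production removes concern about contaminating standard virus. Baloxavir may inhibit the defective genomes too, but that is part of the interaction being tested.

What do the certificates actually count? Plaques on complementing cells count particles able to start a complete infection, while hemagglutination counts particles whether functional or not. Influenza preparations commonly contain ten or more particles per plaque unit. Some of that majority can still deliver the defective segment and interfere when challenge virus supplies the missing functions. Neither titer measures this fraction, which could contribute much of the activity.

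Could it differ between lots? A hundredfold lower inoculum needs roughly one or two extra replication rounds, with a later harvest and a different history of coinfection and exposure to warm medium. Harvesting at peak titer matches the plaque output without necessarily matching the interfering activity, and titers described as similar can easily differ twofold anyway.

That much could matter. In a simple Poisson picture, reaching 99 percent of cells takes about 4.6 active particles per cell. Halving that leaves 10 percent unprotected, while doubling it leaves 0.01 percent. Multicycle infection will not follow this exactly, but a modest potency difference could shift yield tenfold or more, possibly toward the detection floor where added drug benefit disappears. The single-agent wells would reveal the shift only after the combination experiment had been spent.

I cannot say the lots will differ, or confidently in which direction, but the risk is substantial enough that I would change one step. Establish the dose response with the larger second lot, in the same MDCK challenge assay, and run the combinations with that lot at its own measured 99 percent dose.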